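Dear student,

A total credited to one contributor exaggerates it whenever others add to the same number.

Pharmacologists estimate metabolism from how much drug vanishes when incubated with liver membranes. Yet a greasy drug also disappears without being metabolized, possibly by sticking to surfaces, and this loss differs between preparations for unknown reasons.

Chemists estimate the polymer grafted onto dissolved cellulose from the precipitate's infrared spectrum. Loose crosslinked particles get trapped in that precipitate, survive washing and swell the signal. Both measurements include more than their names admit. Now consider your plan.

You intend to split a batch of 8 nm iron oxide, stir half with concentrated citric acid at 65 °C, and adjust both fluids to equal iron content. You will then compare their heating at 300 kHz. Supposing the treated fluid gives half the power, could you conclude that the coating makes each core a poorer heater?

Your iron figure is as inclusive as the vanished drug or the precipitate. Warm citric acid etches the oxide, often leaving about half the iron as complexes and ultrasmall fragments that hardly heat. Equally good cores, present at half the assumed mass, would give exactly your result.

Please normalize to magnetic oxide instead. Freeze a known volume of each final fluid at 250 K, record its moment up to 5 T, subtract the water and holder, and extrapolate the high-field line to zero field. Divide that intercept by about 50 A·m²/kg, if the cores are still 7–8 nm, to get their mass. Cross-check against total iron, which this mass should almost fully account for in the untreated half.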